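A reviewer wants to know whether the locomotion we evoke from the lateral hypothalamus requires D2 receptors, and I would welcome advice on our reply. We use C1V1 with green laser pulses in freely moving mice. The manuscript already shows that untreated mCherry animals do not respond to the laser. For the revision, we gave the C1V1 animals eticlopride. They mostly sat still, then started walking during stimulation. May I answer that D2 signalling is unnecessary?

Not yet, because you have not seen what the laser does to an mCherry mouse on eticlopride. Animals that normally disregard visible pulses can respond to them when drugged, which would pass for surviving stimulation. Support for this comes from just one drug, dose and setup, so test it in yours.

1. Run both groups with eticlopride and with vehicle, counterbalanced and separated by a washout. Match power, prior exposure and off, on, off timing.

2. Score each session as the absolute gain in distance per minute from baseline to laser.

3. Inspect the mCherry gains first, keeping the treatments apart.

4. Subtract the mean mCherry gain from the mean C1V1 gain within each treatment, and attach confidence intervals. Compare these two differences to test attenuation, choosing animal numbers for that comparison from pilot variability.

Tell the reviewer that the effect survives only if the difference under eticlopride is reliably positive. An imprecise difference near zero establishes neither dependence nor independence. If further sessions are impossible, describe the walking and state that you cannot rule out a nonspecific reaction to light.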